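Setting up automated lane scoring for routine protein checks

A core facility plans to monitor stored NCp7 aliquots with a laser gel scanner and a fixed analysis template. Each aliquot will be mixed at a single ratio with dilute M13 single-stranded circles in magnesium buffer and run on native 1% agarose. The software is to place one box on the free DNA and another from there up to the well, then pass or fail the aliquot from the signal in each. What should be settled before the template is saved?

Likely fault: The template has no box where the complex runs. NCp7 compacts these circles one by one, carrying them beyond the free band. The upper box collects aggregates, which develop from compact particles in a slower step. As drawn, the template could fail a good aliquot and pass a badly clumped reaction.

Procedure:

1. Calibrate with a trusted aliquot. Titrate it from zero through one protein per 8–10 nucleotides on 1 ng/µL circular DNA, which is about 3 µM nucleotides.
2. Hold every tube, including the DNA-only control, at 37 °C for 30 minutes in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. Do not substitute an incubation on ice, because cold delays compaction.
3. Separate on a 25 cm, 1% agarose gel in 0.5× TBE at room temperature, using 3 V/cm for 17–18 hours. This is the suggested format, although whether a shorter run would serve equally well has not been examined.
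4. Stain and scan the full length of every lane, with automatic cropping turned off.
5. Anchor the free box to the control band on each gel. Add a region ahead of it for the complex, and assign the trailing region and well to aggregation.
6. Export peak position as well as intensity. Divide each band's travel by that of free DNA. This ratio climbs above 1 as protein is added and levels off at saturation.
7. Run routine checks at 0.3 µM NCp7, about one per 10 nucleotides, with the trusted aliquot on the same gel.

If the upper region fills: Repeat with protein and DNA diluted by the same factor. Check for excess protein, missing magnesium, low salt and linearised template. Restore the stated salt levels without overshooting, since sodium and magnesium also compete with NCp7.

Acceptance rule: Pass an aliquot when its fast band matches the reference within the variation between replicate lanes.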